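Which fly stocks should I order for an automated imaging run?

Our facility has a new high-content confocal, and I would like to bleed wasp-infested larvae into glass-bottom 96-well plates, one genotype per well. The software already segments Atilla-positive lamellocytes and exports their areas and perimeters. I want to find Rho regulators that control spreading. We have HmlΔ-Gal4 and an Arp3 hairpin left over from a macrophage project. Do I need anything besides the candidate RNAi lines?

Yes, order Tep4-Gal4 (Bloomington 76750) and a hairpin against Rac2, Cdc42 or frl. Your leftovers could give you a whole plate of normal cells on any microscope. HmlΔ-Gal4 is silent in lamellocytes, and these cells keep their shape even when Arp2/3 or WAVE is knocked down.

People think of Tep4-Gal4 as a prohemocyte line, but it works in lamellocytes too. It is stronger there than atilla-Gal4, which also switches on later.

Cross it to two or more hairpins per candidate at 25°C. Coat the wells with 0.5 mg/ml concanavalin A, give third-instar cells an hour to spread, then fix and stain with phalloidin and anti-Atilla. Have the software calculate 4π × area / perimeter². On every plate, Rac2 RNAi should give star-shaped cells that score below luciferase RNAi.

The driver ranking rests on reporter brightness, so check knockdown before believing an unremarkable well. Where you have an antibody, look for loss of the target in lamellocytes and continued staining in the plasmatocytes beside them.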